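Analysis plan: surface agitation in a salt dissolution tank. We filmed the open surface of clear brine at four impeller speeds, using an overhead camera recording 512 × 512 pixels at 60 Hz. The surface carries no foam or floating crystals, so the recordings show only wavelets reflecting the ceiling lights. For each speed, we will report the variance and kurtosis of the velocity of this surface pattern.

Velocities will come from Kanade-Lucas-Tomasi tracking with a 129 × 129 pixel window and a single pyramid level. The default 31 × 31 window with three levels can make large false jumps on ripples, inflating both of our outcomes. The likely cause is that one changing wavelet resembles another, and coarse levels put distant lookalikes within reach. A wide window pools many wavelets, while one level keeps the search close.

The forward-backward error limit will be 8 pixels, since 0.25 pixels can discard most tracks on a deforming surface. Minimum-eigenvalue features will be seeded on many frames and followed for 32 frames in each direction. We will calculate v(t) = x(t+1) − x(t) and subtract the mean over all tracks in each recording.

These settings rest on limited, qualitative tuning. We will therefore first try windows of 31, 65 and 129 pixels on a short clip, inspecting overlays, velocity spikes and track survival. A smaller window will be adopted only if jumps remain equally rare. Results will be reported as image motion, with fine detail averaged away.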